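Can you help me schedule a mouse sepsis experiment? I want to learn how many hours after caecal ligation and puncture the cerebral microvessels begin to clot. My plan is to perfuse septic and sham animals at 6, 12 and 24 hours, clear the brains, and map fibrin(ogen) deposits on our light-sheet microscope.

Add live imaging before fixing those times. In one mouse model of cerebral malaria, coagula circulate in the brain before perfused sections show anything definite. Sepsis may differ, but a cleared brain is also a snapshot and could miss such a phase, even unperfused.

Give fluorescent fibrinogen intravenously in advance and avoid heparin. Starting well before six hours, make two-photon recordings of 15–45 minutes through the thinned skulls of anaesthetised septic and sham mice. Date superficial cortical clotting from the first excess over shams, and use light-sheet maps for settled deposits.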